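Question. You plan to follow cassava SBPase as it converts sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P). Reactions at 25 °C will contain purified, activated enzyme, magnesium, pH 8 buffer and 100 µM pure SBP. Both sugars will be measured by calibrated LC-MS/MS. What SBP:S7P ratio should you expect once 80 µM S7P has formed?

Model answer. We are assigning a whole signal to one reacting substance, which overstates it if anything else contributes. Protein assays on isolated fat cells read high in this way, because they also count leftover albumin from the buffers. In cassava leaves, about half the apparent SBP takes no label from ¹³CO₂, and may be a separate pool or an indistinguishable compound. Leaf ratios therefore need their labelling fraction measured.

Either explanation needs something that the leaf supplies, however. This tube has no compartments and no leaf metabolites, and all its SBP is available to the enzyme. Use the calibrated peaks directly: 20 µM SBP remains, so expect a ratio of 20/80, or 0.25.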